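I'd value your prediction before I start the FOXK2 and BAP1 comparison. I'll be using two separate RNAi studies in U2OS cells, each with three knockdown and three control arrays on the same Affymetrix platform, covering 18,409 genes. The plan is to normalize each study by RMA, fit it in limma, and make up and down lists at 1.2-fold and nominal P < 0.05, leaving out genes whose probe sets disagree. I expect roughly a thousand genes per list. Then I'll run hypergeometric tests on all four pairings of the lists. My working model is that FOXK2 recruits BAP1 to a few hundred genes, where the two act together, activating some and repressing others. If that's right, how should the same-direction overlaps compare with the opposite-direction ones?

If FOXK2 and BAP1 act together, losing either should lower the genes they activate and raise the genes they repress. Two lists of a thousand drawn from 18,409 genes share about 54 by chance. If there are, say, 300 joint targets split evenly between directions, and half are detected in both studies, I gain roughly 75 genes in each same-direction overlap. That would stand out clearly.

Now I imagine getting a misleading result from arrays that all looked fine. My first suspect is the lenient 1.2-fold cut-off, which admits false positives. But the studies have separate controls and are normalized separately, so their noise should scatter across all four pairings. To create or erase the pattern, errors would have to agree or disagree systematically in direction between studies, and a lenient threshold doesn't cause that. It mostly dilutes the enrichment.

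The step that array quality checks can't see is the choice of background. Genes silent in U2OS rarely enter either list, so counting them understates chance overlap. If roughly 12,000 genes are really eligible, the expectation becomes about 83, and even an opposite-direction overlap could look significant against 54. That is quite likely to affect the P values, so I would use genes expressed in both studies as the background. It raises the baseline for all four pairings alike, however, and leaves their ranking intact.

If your model is right, I expect the up/up and down/down overlaps both to be clearly larger and much more significant than the two opposite-direction overlaps. As rough figures, I would expect 120 to 200 genes in each same-direction pairing, against 50 to 90 in each opposite pairing, which is near chance on a suitable background. Most genes in each list will remain unshared. That pattern would support co-regulation, while recruitment itself would need binding evidence.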